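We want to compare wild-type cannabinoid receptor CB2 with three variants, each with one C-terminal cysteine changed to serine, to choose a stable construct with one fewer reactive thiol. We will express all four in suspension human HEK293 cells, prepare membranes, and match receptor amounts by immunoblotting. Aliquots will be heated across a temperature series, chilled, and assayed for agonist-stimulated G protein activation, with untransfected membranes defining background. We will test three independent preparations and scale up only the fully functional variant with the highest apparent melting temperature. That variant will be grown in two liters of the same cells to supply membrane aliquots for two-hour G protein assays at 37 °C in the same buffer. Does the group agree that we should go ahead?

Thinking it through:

Heating these membranes heats the G proteins along with CB2, so what would the apparent melting temperature describe? If the assay relies on the membranes' own G proteins, activity will fall when the most fragile necessary component fails. Should that be the G protein, receptors of different intrinsic stability could give the same curve. Would that spoil the choice? The intended product is the same membranes, from the same cells, used for G protein activation in the same buffer. A variant fragile enough to limit that system would show up as worse, while extra receptor stability beyond the limiting component would bring little practical benefit. Even a tie would leave a suitable construct with one fewer thiol.

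Could a variant look better simply because there is more of it? Spare receptors can sustain a response while some unfold, but amounts are matched by immunoblotting, and three independent preparations guard against one lucky batch. Could the activity come from something other than CB2? Untransfected membranes would reveal an endogenous response to the agonist, so that is covered too.

What about the substitution itself? C-terminal cysteines can carry palmitate, and serine at such a position could alter coupling. However, only a fully functional variant qualifies, and function is judged by the very response the group needs. Changes in internalization or arrestin recruitment would have little bearing on isolated membranes.

I also wonder whether a heating series predicts survival for two hours at 37 °C. Inactivation rates can have different temperature dependences, so rankings can cross in principle. Here, though, the candidates differ by single conservative changes in the tail and share the same transmembrane core and lipid environment. They probably lose activity by the same route, which makes a consequential reversal unlikely. No detergent extraction or change of host intervenes to upset the ranking.

I agree that the group should go ahead as planned, and I am fairly confident that this comparison suits the intended use.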